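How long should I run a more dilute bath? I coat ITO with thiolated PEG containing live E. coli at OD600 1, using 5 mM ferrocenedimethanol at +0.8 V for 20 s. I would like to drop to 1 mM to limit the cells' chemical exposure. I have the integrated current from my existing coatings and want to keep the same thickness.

Most people would try 100 s to match the charge, but expect hardly any gel. Below roughly 2 mM, even at OD600 1, current flows with little crosslinking, probably because bacteria reduce the oxidized mediator nearly as fast as it arrives.

Stay at 5 mM until you have calibrated, since that cutoff comes from one formulation. With cells present, try 0.5–5 mM for 10–120 s and plot rinsed thickness against charge for each concentration. Choose one safely above those giving flat curves, and only then adjust the time.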